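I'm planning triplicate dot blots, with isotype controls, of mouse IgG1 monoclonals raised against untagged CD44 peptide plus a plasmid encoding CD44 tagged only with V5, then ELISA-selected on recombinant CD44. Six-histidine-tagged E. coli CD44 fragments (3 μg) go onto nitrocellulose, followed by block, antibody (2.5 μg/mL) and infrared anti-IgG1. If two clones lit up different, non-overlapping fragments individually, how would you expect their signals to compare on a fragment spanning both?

I'd expect both clones to light up the spanning fragment, each about as well as it did its own smaller one. The longer protein carries both epitopes, and with each antibody on a separate blot, there is no competition between them.

The one feature all your fragments share is the six-histidine tag, so could a clone be binding that? It would need to have been raised against it, and your mice saw only untagged peptide and V5-tagged CD44. Even if the ELISA antigen carried a histidine tag, screening could only pick from antibodies the mice had already made. More decisively, a tag binder should light up all the tagged fragments, whereas each of your clones recognizes a fragment that the other misses. That pattern points to two different CD44 sequences.

As for intensity, both clones are IgG1, used at the same concentration (roughly 17 nM) and detected with the same secondary, so good binders should give broadly similar signals. If one was weaker on its own fragment because of lower affinity, it should stay weaker here. Both may dim somewhat, since 3 μg of a fragment twice as long contains half as many copies of each epitope, although a heavily loaded spot may hide that difference.

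So expect two clear positives of broadly comparable strength, well above the isotype control, consistent with two distinct epitopes on the spanning fragment.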